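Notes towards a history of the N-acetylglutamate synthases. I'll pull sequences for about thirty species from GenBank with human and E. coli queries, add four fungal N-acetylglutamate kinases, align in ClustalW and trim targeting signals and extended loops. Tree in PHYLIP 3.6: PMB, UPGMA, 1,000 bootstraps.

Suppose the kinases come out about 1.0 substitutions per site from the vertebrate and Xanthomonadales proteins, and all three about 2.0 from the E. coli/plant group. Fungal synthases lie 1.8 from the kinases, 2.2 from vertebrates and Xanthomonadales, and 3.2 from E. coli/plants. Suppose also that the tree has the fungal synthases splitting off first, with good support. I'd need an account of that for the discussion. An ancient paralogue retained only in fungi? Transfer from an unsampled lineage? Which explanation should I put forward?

Both explanations assume that the first split records age, so it helps to consider what each protein has experienced. A fungal kinase has continued to bind the same substrates and perform the same chemistry, which restrains change. A fungal synthase carries a kinase-like domain released from catalytic duty and, in yeast, works in association with the kinase. It could plausibly accumulate substitutions much faster over the same time. UPGMA assumes equal rates, so it would read that extra change as antiquity and push the synthases towards the root.

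The distances show whether this effect is large enough to matter. Pairing fungal synthases with kinases, and vertebrates/Xanthomonadales with E. coli/plants, gives a sum of 1.8 + 2.0 = 3.8. The two alternative pairings give 2.2 + 2.0 and 3.2 + 1.0, both 4.2. This is the pattern of an additive tree with the two fungal families as neighbours. Its branches are about 1.5 for the fungal synthases, 0.3 for the kinases, 0.5 for vertebrates/Xanthomonadales and 1.5 for E. coli/plants, with an internal branch of 0.2. Unless the root lies on the synthase branch itself, the synthases have changed about five times as fast as the kinases.

A true earliest branch under a clock would also be equally distant from all the others, whereas these distances run from 1.8 to 3.2. The assumption that places the root therefore fails. Good bootstrap support offers no protection, because every replicate repeats the same bias.

Neither an ancient paralogue nor a transfer should be put forward on this evidence. The basal position is most likely a UPGMA artefact caused by rapid evolution of the fungal synthases. The tree should be rebuilt with neighbour joining, FITCH or PROML and shown unrooted unless an independent root is available. The fungal synthases should then group with the fungal kinases on a long branch, consistent with duplication of a common, possibly bifunctional, ancestor followed by faster divergence of the synthase.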